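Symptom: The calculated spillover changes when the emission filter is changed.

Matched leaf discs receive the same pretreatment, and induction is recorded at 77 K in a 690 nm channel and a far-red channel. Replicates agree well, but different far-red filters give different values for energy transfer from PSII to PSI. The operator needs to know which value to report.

The usual remedy is to trust the longest-wavelength filter and divide its Fv/Fm by that at 690 nm. This overestimates spillover, because leaf PSII emission fades so slowly that its share increases again past roughly 750 nm.

1. Using fresh, replicated discs, obtain R = Fv/Fm at 690 nm and in 10 nm steps from 730 to 780 nm. Collect an Fm spectrum too.
2. Choose the filter at the bottom of the trough in R.
3. Fit R(λ) = γR690 + (1 − γ)RI over 730–780 nm by least squares, with the PSII share γ = (a + bλ)/Fm(λ). The unknowns are a, b and RI, the Fv/Fm of PSI alone.
4. Accept the fit only if it follows the trough, RI is below all measured R, and γ stays between zero and R/R690. Avoid templates from isolated PSII, which can describe leaves badly.
5. Report spillover at your chosen filter as S = (R/R690 − γ)/(1 − γ). Since γ is inferred, also show S for γ from 0 to 0.20.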